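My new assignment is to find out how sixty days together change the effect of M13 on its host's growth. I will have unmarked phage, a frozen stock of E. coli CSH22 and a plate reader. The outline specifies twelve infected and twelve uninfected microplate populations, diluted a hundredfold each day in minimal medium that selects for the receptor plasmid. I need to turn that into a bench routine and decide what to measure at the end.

The outline needs a supply of susceptible hosts above all. Without one, most of my infected populations could end up phage-free, even if infection helps growth initially. Plasmid selection doesn't prevent this, and the plate reader won't reveal it, because the bacteria evolve to grow faster anyway. Imperfect inheritance or resistance may be behind the loss, but the cause hasn't been established.

First, I'll confirm that the infected founders produce phage, and store them along with the original phage and the uninfected ancestor.

Second, I'll start a clean overnight culture from the ancestral stock before each transfer and dilute it 1:100 in the morning. Every new well will receive 196 µl of medium, 2 µl of the preceding population and 2 µl of that dilution. This makes the inoculum about 1% fresh hosts, which maintains M13 in these conditions. About 50% works too, but I don't want to replace half my evolving population daily.

Third, I'll supplement the uninfected lines identically. The addition brings gene flow and more horizontal transmission, so my conclusions will concern populations open to immigration.

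Fourth, I'll freeze and test all twenty-four populations on a regular schedule, probably weekly. I'll mix 200 µl of uninfected ancestral culture into a 0.7% LB agar overlay and spot 2 µl of each cell-free filtrate on top. Negative spots get PCR for phage genes. Including the controls lets me catch phage straying between wells.

Fifth, I'll compare dilutions of starting and current filtrates. Should titres fall, I'll challenge PCR-negative colonies with ancestral phage. Susceptible colonies would send me back to a phage-positive stock. Resistant ones would make me consider a selectable phage marker, since the newcomers might sustain phage while most residents stay uninfected.

Last, I'll measure how the evolved phage affect both ancestral and co-resident hosts, because healthy growth of the latter can conceal harm to the ancestor. I'll write the supplement into the protocol from the first transfer.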